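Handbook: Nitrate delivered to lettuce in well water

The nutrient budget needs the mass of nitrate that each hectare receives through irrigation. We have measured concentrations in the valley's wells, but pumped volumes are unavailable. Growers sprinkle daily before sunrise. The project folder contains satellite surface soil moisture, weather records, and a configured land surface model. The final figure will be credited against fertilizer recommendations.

Sprinkling before sunrise means that the water arrives in pulses, which can keep modeled soil systematically wetter than the same volume spread continuously. A constant-rate fit compensates with extra water. Since 0.01 cm³/cm³ of moisture can represent 20% or more of seasonal irrigation, the nitrate credit could be about half again too large, leaving the lettuce underfed.

1. Enter the growers' hours into every candidate simulation. Matching the satellite's sampling time alone cannot remove a difference in average wetness.
2. Fit amounts to observed moisture in windows of 16–24 days, so that initial moisture does not dominate. Exclude rainfall from the total.
3. Retrieve a known, simulated morning-watered season using both morning and constant schedules. Findings differ among labs, so this establishes your local bias. Judge totals, because inflated estimates can still correlate excellently.
4. Repeat the fit across plausible hours wherever timing is uncertain, and carry that spread into the budget.
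5. Calculate kg N/ha as 0.01 × irrigation in mm × nitrate-N in mg/L. Any percentage error in water passes directly into this credit.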